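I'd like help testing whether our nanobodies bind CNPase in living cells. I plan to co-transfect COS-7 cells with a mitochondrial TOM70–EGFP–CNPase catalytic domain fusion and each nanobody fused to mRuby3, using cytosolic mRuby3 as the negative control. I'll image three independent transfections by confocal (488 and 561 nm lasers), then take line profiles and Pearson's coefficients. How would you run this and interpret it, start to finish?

The TOM70 anchor should display your CNPase domain on the cytosolic face of mitochondria, where a functional nanobody can reach it and carry mRuby3 along. That makes recruitment a sensible readout.

One risk is that a nanobody aggregates or binds mitochondria or EGFP independently of CNPase, which free mRuby3 would not reveal. This would have to reproduce the mitochondrial network to fool you, so it is unlikely, and testing each nanobody against TOM70–EGFP without CNPase settles it.

Expression ratio is more likely to matter. A large excess of nanobody saturates the bait and leaves a cytosolic pool that hides real binding, so use dim to moderate red cells with clear green mitochondria. Green bleed-through could mimic recruitment, but it should be negligible with sequential 488 and 561 nm excitation, as a green-only dish will confirm.

I would seed cells on glass-bottomed dishes, start with about two to three parts bait plasmid to one part nanobody plasmid, and image live at 37 °C after roughly 18–24 hours. Switch lasers line by line so that mitochondria don't move between channels, avoid saturated pixels, and select cells by expression and health before judging overlap. Draw profiles across isolated peripheral mitochondria. Calculate Pearson's coefficient over each cell's cytoplasm, excluding the nucleus and extracellular background, and add a mitochondrial-to-cytosolic red intensity ratio. Summarise each transfection separately.

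A binder should give red peaks that coincide with green ones, with enrichment and correlation clearly above both controls. Free mRuby3 should stay diffuse, although cell thickness can give it a modest positive correlation. CNPase-dependent recruitment across your three transfections would show that the nanobody binds the catalytic domain in living cells, without establishing its affinity or binding to endogenous full-length protein. A diffuse result means no detectable intracellular binding, which could reflect poor folding in the reducing cytosol or a masked epitope.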